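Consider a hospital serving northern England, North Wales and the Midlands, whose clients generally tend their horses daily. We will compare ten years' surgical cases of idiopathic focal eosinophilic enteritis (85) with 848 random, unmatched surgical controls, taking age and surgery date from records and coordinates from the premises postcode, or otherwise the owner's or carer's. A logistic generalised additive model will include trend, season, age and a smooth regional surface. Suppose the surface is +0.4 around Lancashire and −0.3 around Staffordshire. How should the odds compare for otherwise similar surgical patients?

Your surface is on the log-odds scale, so the comparison depends on the difference between the two values, provided location means the same thing for cases and controls.

One possible problem is that an owner's or carer's postcode may not be where the horse lives. People who tend a horse daily, though, usually live within a short drive, roughly a few kilometres to perhaps fifteen, whereas Lancashire and Staffordshire are roughly 100 km apart. To create or erase your contrast, many horses would have to be misplaced by a substantial part of that distance. The fallback applies to only some records, follows the same rule in both groups, and should at most slightly blur a smooth regional surface.

The other question is whether referral patterns cancel. Surgical controls account for horse density and use of your hospital, but if many are elective patients, they may travel further than horses with acute colic. That could raise the proportion of cases near the hospital. To explain the whole contrast, emergency referral relative to control referral would have to differ about twofold between two areas within your catchment, and nothing you describe suggests that. Refitting with only colic controls would be useful if you wanted to infer incidence among all horses, but your comparison among surgical patients holds either way.

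The difference is 0.4 − (−0.3) = 0.7, giving an odds ratio of exp(0.7), or about 2.0. For surgical patients of the same age, season and date, the odds of being an idiopathic focal eosinophilic enteritis case are therefore about twice as high around Lancashire as around Staffordshire. The two areas sit at about 1.49 and 0.74 times the odds at the surface's zero level. Sampling controls at random shifts the intercept and leaves this ratio intact.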